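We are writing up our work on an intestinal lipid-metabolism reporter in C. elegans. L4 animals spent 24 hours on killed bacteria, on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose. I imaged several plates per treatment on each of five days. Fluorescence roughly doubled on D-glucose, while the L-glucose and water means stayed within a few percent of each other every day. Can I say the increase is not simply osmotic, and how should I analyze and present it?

Yes, your design supports that reading. An L-glucose control causes trouble when it changes the readout, because the change could come from osmolarity or from chemistry it shares with D-glucose. Separating those requires equimolar sorbitol. Your L-glucose animals, however, match the water animals. They received the same concentration of added solute and did not respond, so there is no shared effect to explain. Go ahead with the ordinary three-group analysis.

1. Subtract image background in the same way throughout, and average the animals on each plate. Use plates as the experimental units, because that is where you applied the treatments.

2. Fit the plate means with treatment as a factor and day as a block. Inspect the residuals, and use log intensities if the spread grows with brightness.

3. Report L-glucose minus water with its 95% confidence interval. Show that the interval excludes anything approaching the D-glucose increase, which is more informative than calling the difference nonsignificant. The daily agreement you describe should make this straightforward.

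4. Report D-glucose minus L-glucose with its interval as your main comparison at matched osmolarity. Give D-glucose minus water as the total response. The two estimates should be nearly the same.

5. Plot every plate mean for all three treatments, marking the days, so that readers can see the reproducibility for themselves.

Provided the intervals bear out your description, you can write: "D-glucose increased reporter fluorescence, whereas equimolar L-glucose did not, arguing against added osmolarity as the cause."

In the discussion, say that the response probably requires glucose metabolism or stereospecific recognition. These treatments cannot distinguish the two. Your use of killed food already addresses the concern that growing bacteria converted the sugar into something else. Keep the statement about L-glucose specific to this reporter, dose and exposure time. You do not need another control group for the claim you want to make.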